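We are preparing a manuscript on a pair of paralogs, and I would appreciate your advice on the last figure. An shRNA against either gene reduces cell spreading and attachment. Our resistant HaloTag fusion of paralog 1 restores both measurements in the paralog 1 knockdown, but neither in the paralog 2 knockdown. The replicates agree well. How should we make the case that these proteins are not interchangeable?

That case needs a failed rescue with untagged paralog 1. Your fusion may retain enough function for its usual work while lacking what it takes to stand in for its relative. Using identical assays for both rescues does not remove this possibility, and more replicates would simply reproduce it.

Build shRNA-resistant, untagged versions of both genes, with a free fluorescent marker on each vector. Give each knockdown the marker alone, paralog 1, paralog 2 or your Halo fusion. Check protein abundance by immunoblot, since low expression can also cause failure. Score all groups against both nontargeting controls and the marker-only knockdown.

If untagged paralog 1 repairs the paralog 2 defect, report substitution at the level expressed. Your claim is supported if it remains ineffective despite adequate expression and correction of its own knockdown, while paralog 2 works. Decide separately for spreading and attachment, and for each direction.

Removing the tag may change nothing. The evidence for such reversals is slim, but one would overturn your final figure.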